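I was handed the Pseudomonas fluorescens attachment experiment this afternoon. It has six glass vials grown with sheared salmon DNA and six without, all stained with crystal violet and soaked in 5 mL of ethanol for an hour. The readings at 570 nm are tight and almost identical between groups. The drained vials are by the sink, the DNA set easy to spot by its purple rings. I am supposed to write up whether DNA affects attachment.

Those purple rings are dye that never reached the cuvette. If DNA makes the film hold stain more tightly, matching readings could hide an increase, however good my replicates look. I need to rescue all twelve vials, even the clean-looking ones. Each gets 5 mL of 10% (v/v) acetic acid for an hour, and then I will read at 570 nm against that acid. I will compare groups in both fractions and report both. Extra dye would mean more staining, though not necessarily more cells, since DNA binds it too.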